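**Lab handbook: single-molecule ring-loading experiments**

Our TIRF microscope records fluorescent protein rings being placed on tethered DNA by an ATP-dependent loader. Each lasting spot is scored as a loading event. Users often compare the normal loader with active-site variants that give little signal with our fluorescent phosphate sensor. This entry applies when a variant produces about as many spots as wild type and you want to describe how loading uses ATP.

1. Check whether the variant was ever tested for one turnover. A loader that splits ATP and retains the products is invisible to the sensor, yet could still deposit one ring. Normal spot counts therefore cannot establish loading without hydrolysis.

2. Count bound ADP, as this is the check that the sensor cannot provide. Mix loader, rings and DNA with alpha-labelled ATP under single-turnover conditions that support loading. Denature everything and separate the nucleotides, including a loader-free blank for background.

3. Begin imaging with bare DNA, because preassembled complexes may have passed the step of interest.

4. Run both loaders with buffer, 1 mM ATP and 1 mM AMP-PNP, and score loaded DNA/total DNA. Confirm that rings have closed, since docked rings also make spots. Loading with AMP-PNP suggests that binding is enough. An empty field is ambiguous because the analogue may fit badly.

5. Measure retained loader per loaded ring in a second colour, since persistence points to a release defect.

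6. If you have only the original counts, record that loading appears not to need repeated ATP cycles.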